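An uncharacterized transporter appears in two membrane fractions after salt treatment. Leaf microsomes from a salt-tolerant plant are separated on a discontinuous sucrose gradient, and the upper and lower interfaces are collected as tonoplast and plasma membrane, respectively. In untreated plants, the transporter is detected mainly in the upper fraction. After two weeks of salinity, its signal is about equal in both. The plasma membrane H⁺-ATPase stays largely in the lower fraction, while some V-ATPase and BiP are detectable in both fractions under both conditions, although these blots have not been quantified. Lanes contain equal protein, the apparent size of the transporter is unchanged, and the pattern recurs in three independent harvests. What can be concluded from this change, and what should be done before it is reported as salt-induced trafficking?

Salinity reproducibly changes the transporter's relative signal in the two fractions, but this does not yet show that it moves from tonoplast to plasma membrane. V-ATPase and BiP in the lower fraction indicate that it also contains endomembranes, and the H⁺-ATPase only shows where the plasma membrane went.

The first alternative to exclude is altered fractionation. Two weeks of salt can change membrane density, sending more tonoplast or ER to the lower interface with the transporter still in it. Nor is tonoplast always the lightest membrane. In Salicornia shoots it can be dense enough to sink through a conventional upper step, though that may not hold for this plant. The second alternative is altered abundance or normalisation. With equal protein loading, a band can change because other proteins have changed, and equal signals need not mean equal total amounts. Three harvests would reproduce either effect, and unchanged size says little about location.

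Start by quantifying the existing blots, if they are unsaturated. If V-ATPase or BiP shifts as much as the transporter, altered fractionation is the simplest explanation. Add V-PPase, because V-ATPase also resides in the trans-Golgi network. Then multiply each signal per microgram by that fraction's total protein, and compare recovery with the input, including the pellet and the material between interfaces. This shows whether the upper pool shrinks or the lower one simply grows.

If the transporter shifts independently of the markers, or much of the V-PPase lies below the upper interface, run continuous gradients of about 15 to 45% sucrose from both treatments and load equal volumes. Locate the tonoplast by its markers and set any future steps to bracket its measured density. Comparing magnesium with EDTA helps identify rough ER. Separately, purify plasma membrane by two-phase partitioning, where the transporter should increase after salt without a matching rise in contaminants. Confirm its location in tissue by immunolabelling with a validated antibody, or with a functional fusion expressed near native levels.

Even that establishes only a change in localisation, since newly made protein could be delivered to a different membrane. Claiming movement of existing protein requires a pulse-chase or photoconversion experiment. For now, report that “salinity increased the transporter's relative abundance in the denser membrane fraction.”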